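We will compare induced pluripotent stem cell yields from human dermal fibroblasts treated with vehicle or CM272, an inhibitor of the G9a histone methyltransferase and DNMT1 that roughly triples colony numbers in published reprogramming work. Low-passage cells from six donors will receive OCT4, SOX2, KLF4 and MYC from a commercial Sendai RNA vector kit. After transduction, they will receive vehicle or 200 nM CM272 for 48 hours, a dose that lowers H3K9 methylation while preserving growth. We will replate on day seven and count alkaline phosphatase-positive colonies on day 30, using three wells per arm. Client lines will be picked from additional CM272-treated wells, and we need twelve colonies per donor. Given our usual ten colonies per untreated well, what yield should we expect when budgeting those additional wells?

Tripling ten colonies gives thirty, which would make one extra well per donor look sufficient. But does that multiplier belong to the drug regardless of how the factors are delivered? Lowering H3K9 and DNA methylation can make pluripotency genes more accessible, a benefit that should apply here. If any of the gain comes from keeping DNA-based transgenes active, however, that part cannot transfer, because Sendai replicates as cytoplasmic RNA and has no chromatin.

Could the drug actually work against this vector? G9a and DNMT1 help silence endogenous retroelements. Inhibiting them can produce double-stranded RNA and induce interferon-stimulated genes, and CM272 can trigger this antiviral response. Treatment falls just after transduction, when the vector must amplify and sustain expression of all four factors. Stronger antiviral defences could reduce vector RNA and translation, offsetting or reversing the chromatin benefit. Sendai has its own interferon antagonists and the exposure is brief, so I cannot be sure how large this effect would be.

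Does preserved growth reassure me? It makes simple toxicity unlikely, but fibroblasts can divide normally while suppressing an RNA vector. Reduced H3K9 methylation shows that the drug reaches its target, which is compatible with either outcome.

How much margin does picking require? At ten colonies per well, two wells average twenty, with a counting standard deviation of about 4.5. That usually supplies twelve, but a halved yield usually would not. Would more wells cover the risk, then? They smooth out counting noise, but they all share the same drug and vector. If antiviral defences shut down the supply of factors, more accessible chromatin achieves nothing, so I have no grounds for treating half the usual yield as a floor.

I cannot infer the actual severity from your conditions. It is an empirical matter that adding CM272 after Sendai can abolish colony formation altogether, while the drug still helps when factors come from episomal plasmids or lentivirus. Support for this is limited, and the interferon explanation is plausible but unproven. Your three wells per arm will show whether it happens in your donors, provided no delivery depends on the result.

Count on nothing from the treated wells. Grow the client lines in four additional untreated wells per donor, whose forty or so colonies allow for weak donors and unsuitable clones, and use CM272 only in the small comparison. Complete failure is not certain, but I am fairly sure it is too real a possibility to budget against.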